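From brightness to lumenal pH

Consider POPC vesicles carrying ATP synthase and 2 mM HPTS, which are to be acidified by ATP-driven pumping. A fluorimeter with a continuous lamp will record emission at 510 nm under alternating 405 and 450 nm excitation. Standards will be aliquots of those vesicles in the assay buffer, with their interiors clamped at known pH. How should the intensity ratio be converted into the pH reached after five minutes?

Start with the photons. A steady intensity is proportional to the excitation rate multiplied by the area under the emission curve that follows each excitation. Excited-state rates therefore enter through the brightness of each form of the dye.

Let f be the fraction deprotonated before excitation. At either excitation wavelength, I = C[a(1 − f) + bf], where C is the amount of dye and a and b are the brightnesses of its two forms at that wavelength. Taking R = I₄₅₀/I₄₀₅ cancels C. Since pH sets f, a given dye environment yields a curve R = g(pH), with the kinetics already folded in.

An analysis that needed an explicit transfer rate would require more care. HPTS enclosed in POPC can show about half the bulk rate of 9 ns⁻¹, so one would filter away outside dye and measure the enclosed dye's decay.

Here the standards share the sample's vesicles and buffer, and hence its function g. No separate rate appears in the conversion. Plot the standards and read off pH = g⁻¹(R) at five minutes, without adjustment.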